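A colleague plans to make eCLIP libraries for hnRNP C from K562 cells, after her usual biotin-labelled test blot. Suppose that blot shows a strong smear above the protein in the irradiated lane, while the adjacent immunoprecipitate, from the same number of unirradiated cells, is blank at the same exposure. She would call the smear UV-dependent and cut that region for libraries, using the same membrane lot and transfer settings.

Her reading is sound. A CLIP smear can mislead when the nitrocellulose also gives signal without crosslinking, as some products do in human eCLIP at around a tenth of the irradiated level. Her plan already includes the lane that would reveal this. It comes from equal material, shares the membrane and exposure, and is empty where she will cut. The smear therefore depends on UV, and a second membrane product would add nothing to that conclusion. She should excise the region and prepare the libraries and size-matched inputs as usual.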